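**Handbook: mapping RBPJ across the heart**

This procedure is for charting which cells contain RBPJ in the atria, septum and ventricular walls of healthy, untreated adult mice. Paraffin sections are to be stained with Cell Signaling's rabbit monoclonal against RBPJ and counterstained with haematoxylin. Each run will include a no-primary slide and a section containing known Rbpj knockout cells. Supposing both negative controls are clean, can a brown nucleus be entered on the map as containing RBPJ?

Yes. The staining that misleads in resting adult mouse heart comes from the rat clone T6709, which can leave sections nearly blank although RBPJ is there. Experience with that clone varies among laboratories, so anyone adopting it should first compare it with a total-RBPJ antibody on their own resting tissue. This procedure already uses a total-RBPJ antibody, one that readily stains both cardiomyocytes and non-myocytes at rest, so the ordinary reading applies.

1. Dewax and rehydrate the test and control sections together. Controls are only informative if they share the handling of the samples.
2. Perform heat retrieval at pH 9 and let the slides cool. This exposes epitopes masked during fixation.
3. Quench endogenous peroxidase, then block with 5% BSA. These treatments reduce colour from residual blood and nonspecific antibody binding.
4. Apply the rabbit antibody overnight at 4 °C, leaving the no-primary slide in diluent. Either 1:300 or 1:2,000 is workable. Keep to one dilution throughout so that the regions can be compared.
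5. Wash, apply an anti-rabbit peroxidase reagent, wash again and develop with DAB. Give every slide the same time, since longer development darkens both signal and background.
6. Counterstain lightly, dehydrate and mount. Heavy haematoxylin can hide a modest nuclear signal.
7. Inspect the controls before scoring. A clean no-primary slide shows that the detection reagents are not producing the colour, and blank knockout nuclei show that the signal depends on RBPJ.
8. Count stained and total nuclei in systematically spaced fields from each region, using one threshold. Fixed spacing prevents you from favouring the best-looking areas.

With the controls clean, record each clearly stained nucleus as containing RBPJ and complete the map with the rabbit monoclonal.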